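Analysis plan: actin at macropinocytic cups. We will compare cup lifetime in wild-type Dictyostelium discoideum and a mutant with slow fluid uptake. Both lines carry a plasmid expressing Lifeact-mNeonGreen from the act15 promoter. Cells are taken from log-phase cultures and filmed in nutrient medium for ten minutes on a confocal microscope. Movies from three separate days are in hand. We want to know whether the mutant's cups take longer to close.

The standard design puts mNeonGreen last, which can cost most of the signal by the slug stage because its C-terminus is free. Slug imaging therefore calls for mNeonGreen ahead of its partner, or for Achilles, although laboratories differ on this and a local comparison with Achilles is advisable.

Our cells are filmed during growth, when either Lifeact orientation works, so we will keep Lifeact-mNeonGreen. After confirming clear cup labeling in both lines, we will time each cup from appearance to closure and compare daily medians, treating days as replicates.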